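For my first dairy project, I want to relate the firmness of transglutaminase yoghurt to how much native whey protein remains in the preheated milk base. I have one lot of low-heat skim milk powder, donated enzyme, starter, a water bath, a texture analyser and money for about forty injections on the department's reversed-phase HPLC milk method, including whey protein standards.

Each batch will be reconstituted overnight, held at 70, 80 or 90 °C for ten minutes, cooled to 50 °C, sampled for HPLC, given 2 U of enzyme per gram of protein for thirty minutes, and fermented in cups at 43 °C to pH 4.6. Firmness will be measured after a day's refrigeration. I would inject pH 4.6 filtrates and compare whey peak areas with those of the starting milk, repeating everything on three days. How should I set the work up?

The HPLC result has to represent native protein, and a reversed-phase milk method would not distinguish native from denatured whey in whole samples. My pH 4.6 step makes that separation beforehand, because denatured whey largely precipitates with the casein. Cross-linking could also remove protein from the filtrate, but I sample before adding enzyme. Any denaturation already in the low-heat powder should be small and common to every batch.

The temperatures could mislead me if they all gave similar values, but I am fairly confident that ten minutes will leave most whey native at 70 °C, an intermediate amount at 80 °C and little at 90 °C. Slow warming in the bath may shift those values, which matters little because I measure what actually remains. The budget also works: three heated bases and the starting milk on three days make twelve samples, or twenty-four injections in duplicate, leaving about sixteen for standards, blanks and reruns.

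The enzyme will stay active into fermentation, but every batch gets the same dose, incubation and final pH, so that is part of the process under study. The remaining risk is overinterpretation. Preheating firms yoghurt even without transglutaminase, and it may also make the milk more responsive to the enzyme. I would need enzyme-free batches to separate those effects, but my question is how firmness tracks native whey in enzyme-treated yoghurt, which this design can answer.

I will go ahead as written, running all three temperatures from one reconstituted base each day and expressing whey peak areas as a percentage of that day's unheated filtrate. Cups will be tested cold with the same probe settings and averaged within each batch. That gives nine points of firmness against native whey, marked by day and temperature, which I will read as an association for this powder and enzyme dose.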